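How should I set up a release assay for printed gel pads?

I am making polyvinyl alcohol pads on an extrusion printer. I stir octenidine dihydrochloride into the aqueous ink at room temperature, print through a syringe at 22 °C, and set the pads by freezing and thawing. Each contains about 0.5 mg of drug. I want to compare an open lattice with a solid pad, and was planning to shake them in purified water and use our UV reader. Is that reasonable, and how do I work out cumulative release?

Yes, water is a reasonable medium for that comparison.

Printed octenidine products need different treatment when the drug has been through a hot melt, at roughly 220 °C. There is limited evidence that this leaves it sparingly soluble although still active, so water can badly underreport what is releasable. In that case you would size the test using heated drug and begin with 2 wt% Tween 20. Your syringe runs at 22 °C and the drug goes into cool ink, so you have no reason to add either step.

Start by extracting a few spare pads of each design to measure their actual drug content. Weigh the test pads and place each in a capped vessel with 20 mL of water. The usual requirement is a volume of at least three times the load divided by the solubility. You therefore need a solubility of just 0.075 mg/mL, which the salt easily provides.

Shake replicate vessels at 37 °C and 100 rpm. Take 1 mL after 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, putting back 1 mL of warm water each time. Gels can release quickly, so I would also sample at 15 and 30 minutes.

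Measure at 280 nm in quartz cuvettes or UV-transparent plates. Make your standards in water, and carry drug-free pads through the whole procedure to correct for anything the gel sheds.

The cumulative fraction is (CₙV + vΣCᵢ)/M. In words, multiply the latest concentration by 20 mL, add 1 mL times the sum of all previous concentrations, and divide by the pad's measured drug content.

Afterwards, extract what remains in the pads and check that the amounts add up. You can then compare the two curves directly. Should you later want to estimate delivery to a wound, add a run in simulated wound fluid with its own calibration.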